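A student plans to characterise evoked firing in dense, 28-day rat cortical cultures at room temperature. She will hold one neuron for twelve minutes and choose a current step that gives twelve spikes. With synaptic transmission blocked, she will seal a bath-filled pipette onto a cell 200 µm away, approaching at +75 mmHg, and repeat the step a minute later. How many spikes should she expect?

The second count follows closely on a mechanical disturbance nearby. Cells carry the effects of recent handling into whatever test comes next. Immune cells from the mouse brain's outer membrane offer an example: they reportedly survive chemical stimulation less well if the tissue is digested first, possibly because digestion has stressed them.

Here the handling is the neighbour's seal, and the test is the current step. Outflow and indentation open mechanosensitive channels, starting a calcium wave that travels at about 50 µm/s. If her cell is among the third or so that respond, it should begin a slow depolarisation roughly four seconds later, and give around fifteen spikes on retesting. Otherwise it should still give about twelve. Accepting fifteen as normal would exaggerate its excitability.

Sealing onto one neuron thus leaves responding neighbours more excitable for minutes. Bath solution and synaptic blockers offer no protection, and steady input resistance is no evidence of recovery. She should reduce the pressure as far as a clean tip allows, note the time of sealing, and wait five to ten minutes, preferably ten, starting again after any further approach. Only then should she log spontaneous spikes, including those from the cell-attached pipette, and repeat the step.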